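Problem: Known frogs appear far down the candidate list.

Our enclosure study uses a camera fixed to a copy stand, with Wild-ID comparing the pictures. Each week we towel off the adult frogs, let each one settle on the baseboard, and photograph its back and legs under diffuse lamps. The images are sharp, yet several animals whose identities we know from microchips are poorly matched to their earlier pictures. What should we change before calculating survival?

Survival calculated now could be too low, because unrecognised frogs look like losses. Even on dry skin under soft light, bumps and muscles cast shadows that software mistakes for pattern, while folded legs conceal real markings.

Put a plain dish of shallow, clean, amphibian-safe water under the camera. Have an assistant submerge each frog briefly, holding its ankles and easing the hind legs back into the same pose, without twisting or fully straightening them. Water suppresses shadows and gloss, and the hold exposes the markings consistently. Confirm the improvement on your equipment using the microchipped animals.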